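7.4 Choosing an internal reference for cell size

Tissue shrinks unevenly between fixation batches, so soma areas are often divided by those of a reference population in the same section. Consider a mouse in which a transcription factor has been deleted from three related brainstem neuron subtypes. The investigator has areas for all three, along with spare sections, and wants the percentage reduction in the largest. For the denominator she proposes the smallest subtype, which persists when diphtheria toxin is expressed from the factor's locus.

A reference must be unaffected by deletion, and persistence after ablation does not establish this. Expression too weak to deliver a lethal dose may still support growth. The consequence follows from the arithmetic:

Apparent fraction of size retained = fraction retained by the large subtype / fraction retained by the reference.

If both shrink by the same proportion, the effect vanishes.

Before dividing, retrogradely label the proposed reference in controls, perform fluorescent in situ hybridization, and subtract background from each cell's mean intensity. Verify specificity on knockout sections. Then order the subtypes by signal. Where size follows that order and the smallest cells contain transcript, expect them to become smaller still, and expect any behavior they support to weaken.

In that event, choose a population with no detectable expression, or process both genotypes together and compare absolute areas at matched positions. Confirm identities with markers and count cells, since selective loss also shifts averages.

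Evidence for this pattern is limited to one factor. A pilot comparison of absolute reference areas will indicate how much bias to expect.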